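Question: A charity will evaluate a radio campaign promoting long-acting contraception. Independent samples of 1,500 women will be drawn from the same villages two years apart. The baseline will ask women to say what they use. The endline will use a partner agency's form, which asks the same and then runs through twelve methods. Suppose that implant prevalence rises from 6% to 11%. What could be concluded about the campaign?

Model answer: The two measurements give respondents different amounts of help. People often recognise more than they volunteer, so moving from one kind of question to the other can create a trend without any change in behaviour. Here, baseline women with implants may stay silent, perhaps because an old insertion doesn't feel like current use, while similar women at endline are asked outright. The bias would flatter the campaign.

The rise therefore doesn't establish greater uptake. Naming methods can by itself roughly double reported implant or injectable use in some places, so a clinic method is no safeguard against a change of questionnaire. The effect isn't found consistently, and must be measured in these villages.

The evaluators should record endline answers before and after the list, and compare the volunteered answers with baseline. Better still, they should ask everyone about every unmentioned method in both rounds, with the same reference period. Insertion dates would help to show whether newly reported implants predate the broadcasts. Only a rise under matching questions should be carried forward to a comparison with villages beyond the campaign's reach.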